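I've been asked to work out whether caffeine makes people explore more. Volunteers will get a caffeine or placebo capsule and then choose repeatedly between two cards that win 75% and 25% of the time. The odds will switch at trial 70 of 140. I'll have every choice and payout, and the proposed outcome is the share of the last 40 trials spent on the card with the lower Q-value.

What would I actually be counting? After the Q-values cross, any pick of the old winner qualifies. Waiting until the end won't settle its meaning, since habit can lift this score dozens of trials after reversal in a basal ganglia model. Whether that happens in people is unknown.

I'll set the caffeine–placebo difference on the pre-switch plateau beside the late difference. I'll also simulate players who differ only in habit, randomness or learning rate, and analyse them identically. Unless I can tell them apart, I'll write "lower-value choice rate" and list all three explanations beside exploration.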